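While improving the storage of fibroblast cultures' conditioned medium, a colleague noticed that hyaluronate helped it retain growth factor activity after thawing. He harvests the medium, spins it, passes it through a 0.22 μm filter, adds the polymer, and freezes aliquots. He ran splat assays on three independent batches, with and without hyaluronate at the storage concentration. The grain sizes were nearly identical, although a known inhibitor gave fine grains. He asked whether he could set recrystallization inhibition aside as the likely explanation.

He can. The time to distrust a negative result like this is when the stored material contains cells and the assayed drop does not. Cells can change an additive's behavior enough to produce inhibition that is missing in buffer, and one must then also compare cells with and without the additive. Here the spin and the filter remove the fibroblasts before anything is frozen. His drops have the same composition as his aliquots, including whatever the cells secreted, so the ordinary two-group comparison answers his question.

The review therefore only needs to follow the standard procedure through.

1. Split each batch of filtered medium, adding hyaluronate at the storage concentration to one half and an equal volume of its solvent to the other. This keeps salts and proteins matched, which matters because they also influence grain size.
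2. Splat 6 μL from a height of about 1.5 m onto a slide chilled to −78 °C. Give every wafer the same 20 minutes at −8 °C, since grains keep growing with time.
3. Photograph the wafers in polarized light, and record G, the average size of the ten largest crystals in a field.
4. Work out G(medium + hyaluronate)/G(medium) for each of the three batches, and report the average with its uncertainty. Count batches as the replicates, because fields from one wafer are not independent.
5. Confirm that the known inhibitor gave small grains, which shows that the assay could detect activity.

His ratios sit close to one and his positive control worked, so no further groups are needed. Putting fibroblasts back would create a mixture that he never stores. He should record that hyaluronate gave no detectable recrystallization inhibition in this medium under the conditions tested, and move on to other possibilities, such as reduced protein aggregation or less loss to the tube walls.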